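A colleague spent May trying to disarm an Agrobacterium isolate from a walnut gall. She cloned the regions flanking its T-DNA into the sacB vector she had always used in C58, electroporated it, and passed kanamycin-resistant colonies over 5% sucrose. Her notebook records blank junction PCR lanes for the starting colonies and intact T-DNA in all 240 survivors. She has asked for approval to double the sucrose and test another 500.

I would decline the repeat. Nothing shows that the donor ever integrated, whatever it does in C58, and sucrose cannot create that crossover. Her colonies may be naturally kanamycin resistant. She should rebuild on a borderless, replicating pVS1 backbone carrying sacB and eforRed, placing FRT-flanked spectinomycin resistance and sfGFP between the arms. This should buy recombination more time. After an antibiotic-free overnight culture, she should plate on M9 with spectinomycin and 10% sucrose, keep green colonies without red, verify them using primers beyond both arms, and excise the markers with Flp.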